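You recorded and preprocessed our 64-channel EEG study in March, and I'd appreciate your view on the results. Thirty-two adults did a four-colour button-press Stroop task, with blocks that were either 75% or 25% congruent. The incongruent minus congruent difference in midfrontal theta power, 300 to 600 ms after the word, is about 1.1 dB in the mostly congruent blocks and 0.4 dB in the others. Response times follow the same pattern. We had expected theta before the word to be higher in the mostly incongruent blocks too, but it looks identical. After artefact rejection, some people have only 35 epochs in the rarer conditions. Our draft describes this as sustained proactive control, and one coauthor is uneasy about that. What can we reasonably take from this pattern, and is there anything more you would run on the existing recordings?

Your coauthor is right to be uneasy. Provided the interaction holds statistically, you can say that conflict-related theta and behavioural interference are smaller when conflict is frequent. A difference after the word could also reflect reactive control, learned word-response pairings, retrieval of a word's last response or surprise at rare trials. Flat prestimulus theta doesn't exclude proactive control, but it gives that claim no support.

I'd run these on the existing recordings, in this order:

1. Check the baseline in the analysis script. If each condition was converted to dB against its own prestimulus period, any sustained difference was removed by construction. Compare unbaselined log power at 4 to 8 Hz, about 800 to 300 ms before the word, keeping the wavelets clear of poststimulus activity. Pool congruent and incongruent trials, which gives you plenty of epochs, and report the confidence interval. Recompute the poststimulus results with a common baseline too.

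2. Plot all four conditions. Theta that rises for rare congruent trials as well as rare incongruent ones suggests surprise, whereas a change confined to incongruent trials fits conflict adjustment better.

3. Fit a single-trial mixed model on correct trials, excluding those after errors, and add previous congruency and its interaction with current congruency. A surviving block interaction could still arise because a word retrieves the response from its last appearance, even several trials back. That response is usually right for congruent trials in mostly congruent blocks, enlarging the Stroop effect there. Using the full logs before any rejection, code whether it matches the current response. Drop each word's first appearance per block and trials where its last appearance was an error, then compare the interaction with and without this predictor. This doesn't always explain the response time effect and may not extend to theta, so check both. Adding response time shows whether theta mainly tracks slower responses.

4. Analyse separately any items that had the same congruency proportion in both block types. Transfer to those would be your best evidence for list-wide control. Without them, you can't cleanly exclude item learning, and a follow-up should include some.

5. Repeat the main contrast with repeatedly subsampled, equal trial counts. Thirty-five epochs is workable for group theta power, so I'd keep those participants.

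Unless the prestimulus, response match or transfer analysis changes the picture, I'd write: "Conflict-related midfrontal theta was reduced in mostly incongruent blocks, consistent with adaptation to conflict frequency, with no detectable change in prestimulus theta." If response match removes the interaction, say instead that retrieving the word's last response is enough to explain it.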